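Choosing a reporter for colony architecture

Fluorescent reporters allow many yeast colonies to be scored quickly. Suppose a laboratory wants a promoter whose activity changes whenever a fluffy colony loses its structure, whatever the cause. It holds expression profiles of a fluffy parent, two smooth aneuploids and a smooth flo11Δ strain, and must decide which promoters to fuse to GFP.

Promoters chosen from these profiles may merely report Flo11 loss. Deleting FLO11 alters numerous genes, its upstream regulators among them, and aneuploids that repress it can look much the same.

Before cloning, profile a smooth mutant that keeps most FLO11 expression alongside the other strains. Try cis3Δ, verifying both traits locally because the evidence for it is narrow. Keep only promoters whose genes shift by similar amounts in every smooth strain relative to the parent. Structure itself can affect expression so little that no suitable promoter may remain.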